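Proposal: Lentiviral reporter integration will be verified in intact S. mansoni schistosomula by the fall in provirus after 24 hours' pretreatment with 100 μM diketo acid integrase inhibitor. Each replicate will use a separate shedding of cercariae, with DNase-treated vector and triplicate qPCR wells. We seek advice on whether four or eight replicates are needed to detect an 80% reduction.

Review: Pseudoreplication is the customary objection, but separate sheddings give you biological replicates.

The calculation, though, presumes that bathing an animal in an inhibitor stops an enzyme inside it. Where that fails, there may be almost no difference to detect, and replication merely makes a misleading negative more precise. Your eight replicates could thus yield a confident claim of no integration in transduced worms.

For intact schistosomula, the sensible planning assumption is equal signals. This treatment can leave provirus undiminished despite junction evidence, as can AZT and even nevirapine, which requires no activation. Drug exclusion or efflux may be responsible. The data are too sparse to rule out modest inhibition, but give no grounds for expecting 80%.

Please base the replicate number on a pilot comparing active vector with a matched dose heated for two hours at 65°C. Preamplify between vector and host retrotransposons with two independent anchor sets, then divide vector copies by those in equally diluted, unamplified DNA. Active vector should be clearly higher. Move the inhibitor budget to sequencing vector–genome junctions, and make those junctions and the heat comparison your criteria for success.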